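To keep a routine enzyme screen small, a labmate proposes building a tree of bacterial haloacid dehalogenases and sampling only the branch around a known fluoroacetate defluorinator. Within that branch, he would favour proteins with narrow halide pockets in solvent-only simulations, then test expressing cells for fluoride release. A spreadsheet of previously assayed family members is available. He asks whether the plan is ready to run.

Both filters risk throwing away enzymes he wants. Defluorinators are interspersed with nondefluorinators on the tree, and their pocket sizes overlap in solvent-only simulations. Even identical active sites do not guarantee the same chemistry. In one pair of homologs, copying the active site confers dechlorination alone, and copying the C-terminal 41 residues too brings weak defluorination, perhaps by altering motion near the entrance or by improving folding or general turnover.

His spreadsheet offers another route, as a classifier trained on its full sequences may rank the candidates better. He should align confirmed positives and negatives with their termini intact, fit a random forest, and score it on clusters left wholly out of training. Mutants belong with their parents. Ranking by the closest assayed homolog provides the score to beat. About a dozen dissimilar proteins with high and low predictions should then go to the bench with positive and negative controls.

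He should drop the two filters and lead with the classifier if it beats that baseline and enriches for activity. If the spreadsheet is too sparse to judge, he should sample widely across the family.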